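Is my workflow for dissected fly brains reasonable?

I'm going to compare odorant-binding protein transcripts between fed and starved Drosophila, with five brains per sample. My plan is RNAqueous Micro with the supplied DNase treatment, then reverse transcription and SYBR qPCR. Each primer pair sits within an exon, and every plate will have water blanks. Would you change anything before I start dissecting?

Run qPCR on your RNA without reverse transcription, targeting both an ordinary gene and a multicopy fly repeat. Use 2 ng per reaction and primers that amplify genomic DNA. Include water and a fly genomic DNA control, which must amplify.

Your primers cannot distinguish cDNA from leftover genomic DNA, and water blanks say nothing about DNA in the sample. The repeat provides many templates per genome, so at similar PCR efficiency it detects traces that the gene misses.

RNAqueous can leave DNA after its own DNase, as it does in very small zebrafish embryo preparations, where the RNeasy Plus Micro column leaves hardly any. That ranking is not established for fly brains, so let your test decide.

If neither assay exceeds water, proceed. A weak repeat signal alone makes further digestion optional. If the gene amplifies or the repeat is strong, try Heat&Run first: add 1 µL HL-dsDNase and 2 µL 10× buffer per 20 µL RNA, then incubate for 10 minutes at 37 °C and 5 minutes at 58 °C. Retest, and switch to RNeasy Plus Micro if the problem persists.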